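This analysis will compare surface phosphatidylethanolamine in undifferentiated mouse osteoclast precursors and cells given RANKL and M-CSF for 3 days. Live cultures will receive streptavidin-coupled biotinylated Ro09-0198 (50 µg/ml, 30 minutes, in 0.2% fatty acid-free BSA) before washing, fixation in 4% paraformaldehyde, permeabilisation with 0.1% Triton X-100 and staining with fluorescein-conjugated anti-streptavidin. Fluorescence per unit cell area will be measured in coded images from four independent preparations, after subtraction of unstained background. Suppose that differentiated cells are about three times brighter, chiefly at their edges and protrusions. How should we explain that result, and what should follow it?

Your probe meets intact cells and is coupled to bulky streptavidin, so it should initially bind phosphatidylethanolamine (PE) in the outer leaflet. Permeabilising after washing and fixation doesn't give it fresh access to the inner leaflet.

Could the carrier or antibody stick independently of the peptide? Streptavidin has an RGD-like sequence, osteoclasts gain integrins, and this lineage has Fc receptors, none of which an unstained blank accounts for. However, that binding would have to rival specific labelling and rise sharply with differentiation. Streptavidin's integrin binding is generally weak, precursors also carry Fc receptors, and mitochondrial biotin is inaccessible during live labelling. I think it is unlikely to explain a threefold increase.

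Some probe will also be endocytosed over 30 minutes and revealed by Triton, but predominant uptake should give vesicular or perinuclear puncta rather than bright edges. Membrane folding is a more credible contributor, since ruffles pack extra membrane into each unit of projected area. It could inflate the ratio, especially locally, although averaging over whole cells reduces its influence.

I would read your result as increased accessible surface PE during differentiation, concentrated at protrusions and plausibly related to fusion, without equating threefold brightness with threefold lipid density. Confirm it with biotin-blocked streptavidin lacking peptide, antibody alone, competition by PE liposomes, and cold labelling without permeabilisation, normalised to a general membrane stain. Then test whether masking PE at a non-lytic probe dose reduces the fusion index while sparing viability and TRAP induction. That would address whether exposure contributes to fusion.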